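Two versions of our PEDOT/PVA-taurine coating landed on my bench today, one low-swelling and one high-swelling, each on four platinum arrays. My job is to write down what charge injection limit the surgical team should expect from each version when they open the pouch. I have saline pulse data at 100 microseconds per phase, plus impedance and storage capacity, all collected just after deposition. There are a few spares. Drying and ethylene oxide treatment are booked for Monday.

Above all, I need to repeat the pulse test once these arrays are back, aerated and fully rehydrated. My present numbers describe coatings that have not been processed yet, and I should expect both versions to lose some injection capability. A quick voltammogram could falsely reassure me, since storage capacity may look normal at first.

I'll keep the same saline and the same charge-balanced, 100-microsecond biphasic pulses. On each trace, I'll take the immediate access voltage away from the voltage at the end of the cathodic phase. The current that brings this to −0.6 V versus Ag/AgCl, multiplied by phase width and divided by geometric area, gives the limit. After averaging each array's sites, I'll quote the sterilised values separately for the two coatings, with after-to-before ratios beside them.

Could I just knock off a percentage? No accepted factor exists, and the sparse evidence doesn't separate drying from gas exposure. Drying and rewetting the spares without gas will help me tell those apart. The team must still check polarisation in tissue at their working pulse width.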